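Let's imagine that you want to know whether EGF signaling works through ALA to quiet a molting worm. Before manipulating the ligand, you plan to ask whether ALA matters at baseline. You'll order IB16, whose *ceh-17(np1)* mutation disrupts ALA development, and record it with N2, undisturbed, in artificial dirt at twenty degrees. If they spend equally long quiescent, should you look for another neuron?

You would be leaving too early. Outcross that mutant and it sleeps less than wild type, in briefer bouts with longer activity between them. The background it arrives in suppresses the shortfall.

So your first job is an allele-specific PCR on both strains for *fln-2(ot611)*, a nonsense mutation that comes along in IB16. We can't yet say that it does the suppressing, which means that losing it proves little.

Your second job uses the movies. With frames two seconds apart, mark movement below one percent of body size as quiescent. More than six seconds of that makes a sleep bout, and whatever is left is motion. Now ask whether long motion bouts lead into long sleep bouts, and compare the strains. In wild type they do. In this mutant, outcrossed or not, you won't detect it, so you have a warning before setting up a single mating.

Finally, backcross to wild type lacking *ot611*, holding on to *np1* while shedding *ot611*, and film all three strains together. Keep ALA as a candidate, and build your EGF experiments on the outcrossed animals.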